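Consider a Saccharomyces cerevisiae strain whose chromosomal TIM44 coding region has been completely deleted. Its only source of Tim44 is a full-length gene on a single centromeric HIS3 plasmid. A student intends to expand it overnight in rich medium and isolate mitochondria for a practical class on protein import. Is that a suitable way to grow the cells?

Grow the culture in rich medium as planned. Viability keeps this plasmid in the population, because it carries the only intact copy of an essential gene and cells that lose it stop multiplying. Trouble arises when yeast lives on two overlapping, plasmid-borne halves of Tim44. In that case, full-length protein can reappear after a single nonselective night, which calls for continuous selection for both markers and a blot of each preparation. Here, full-length Tim44 is already the intended product. Inoculate the rich medium, harvest the next day and isolate the mitochondria as usual.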